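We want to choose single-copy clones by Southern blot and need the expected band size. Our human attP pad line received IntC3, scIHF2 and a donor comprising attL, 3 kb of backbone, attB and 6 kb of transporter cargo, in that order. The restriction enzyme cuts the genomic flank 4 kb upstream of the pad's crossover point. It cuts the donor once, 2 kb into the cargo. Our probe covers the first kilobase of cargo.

The band runs from the genomic cut to the donor cut, so its length depends on where the circle opens during integration.

Let F be the upstream genomic distance, B the backbone length and C the distance into the cargo. Conventional entry through attB would put cargo first, giving F + C = 6 kb. A circle that had already lost its backbone would give about the same length.

IntC3, however, favors attL on donors bearing both sites and integrates them intact. Reading onward from the pad promoter then gives attP, backbone, attB, cargo, attL and reporter. The probed fragment becomes F + B + C = 4 + 3 + 2 = 9 kb.

Expect a single band near 9 kb. Accepting only 6 kb would misclassify these single-copy targeted clones as random integrants.

Because evidence for this bias comes from just one locus, establish each clone's structure before scoring the blot. Run promoter-to-backbone and cargo-end-to-reporter PCRs alongside assays for the other two routes, sequence the junctions, and compare each band with the size its own map predicts.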